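How much can you remove before anything seems to change? In blood vessel muscle, inhibiting a signalling enzyme can reduce its chemical tagging of proteins while leaving the cell's maximal calcium response intact. That response probably requires just a small share of the enzyme.

In oyster research, a filter can remove most of a herpesvirus, yet the liquid passing through kills injected oysters about as well as before, probably because the dose is still ample. In both cases, an outcome near its limit conceals a large fall in what drives it.

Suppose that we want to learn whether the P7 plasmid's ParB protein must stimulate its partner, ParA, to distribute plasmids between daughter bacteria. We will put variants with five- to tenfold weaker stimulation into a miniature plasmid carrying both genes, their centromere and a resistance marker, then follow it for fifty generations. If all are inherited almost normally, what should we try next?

Inheritance, like calcium response or mortality, has an upper limit, and reduced stimulation might still reach it. Calling stimulation dispensable would be premature.

The comparison doesn't supply the remedy, however. That comes from a relative, mini-F, where moving the genes away from their centromere enlarges slight effects to hundreds-fold or more. The reason is unknown, and the revealing arrangement actually makes more protein than normal. Whether P7 behaves likewise needs testing.

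Place each complete operon on a compatible low-copy plasmid, and leave the centromere on a test plasmid without partition or killing genes. Set expression so that wild type fully stabilizes it, using empty vector for comparison. Then select only for the supplier, and report each variant's loss relative to wild type in both arrangements.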